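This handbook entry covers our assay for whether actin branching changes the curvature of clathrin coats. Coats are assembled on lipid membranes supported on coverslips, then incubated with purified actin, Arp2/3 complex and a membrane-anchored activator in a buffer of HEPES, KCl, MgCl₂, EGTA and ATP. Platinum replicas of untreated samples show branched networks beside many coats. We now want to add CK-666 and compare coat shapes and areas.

CK-666 can leave abundant branched actin in cells treated in 2–10% serum, which is why such experiments call for low serum and a starved control. This reaction contains only purified components in a defined buffer. There is no serum to interfere with the drug and no cell for serum to stimulate, so use an ordinary comparison of inhibitor and vehicle.

1. Prepare all coverslips for a run from the same lipid and protein batches, so that differences between preparations are not mistaken for drug effects.
2. Divide the Arp2/3 solution in two. Add CK-666 to one portion to give 100 µM in the final reaction, and add an equal volume of DMSO to the other. With a 100 mM stock, both reactions contain 0.1% solvent.
3. Let both portions stand for a few minutes before starting actin assembly. The compound blocks new branches and does not take existing ones apart, so it must be present from the beginning.
4. Run the reactions in the usual buffer for the same time and at the same temperature, since both affect assembly. Include a reaction without Arp2/3 to show how coats look when no branches form.
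5. Fix in 2% glutaraldehyde and process the replicas together, so that all samples experience the same drying and coating.
6. Code the samples and photograph fields chosen by a fixed rule, which keeps expectations from guiding selection. Note branching as the routine check that the inhibitor is active. Unbranched filaments are expected to remain.
7. Classify coats as flat, domed or spherical and measure their areas. Repeat with independent preparations and treat those as the replicates, because coats on one coverslip share their history.

Read the difference between CK-666 and DMSO as the effect of inhibiting branching in this reconstituted system.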